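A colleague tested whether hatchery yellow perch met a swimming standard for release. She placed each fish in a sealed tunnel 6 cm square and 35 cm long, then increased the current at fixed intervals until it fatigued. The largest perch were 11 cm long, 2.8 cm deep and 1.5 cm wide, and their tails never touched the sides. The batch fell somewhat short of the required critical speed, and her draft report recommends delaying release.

The tunnel could account for the shortfall, so the batch should be retested before it is failed. Body area is π × depth × width / 4, or 3.3 cm², which blocks about 9% of the section. Although convention allows this, it can cost a fifth or more of the measured speed. Water accelerates past the body, and confined fish restrict their tail strokes without ever touching a wall. A solid-blocking correction would leave most of that loss in place.

She should calculate the internal side as √(area/blockage). A pass mark depends on absolute speed, so blockage should be near 0.02, giving 13 cm. A 9 cm side would meet the fallback of staying under 5%, though that is not an established safe level. She also needs at least four body lengths, or 44 cm, between screens, since the present short chamber may itself lower performance.

These limits come from juvenile carp. She can check them for perch by swimming size-matched fish in the old and new sections, each separately calibrated, with identical steps and fatigue criteria.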